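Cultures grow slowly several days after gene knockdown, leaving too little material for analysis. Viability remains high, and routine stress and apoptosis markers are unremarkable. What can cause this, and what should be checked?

My best bet is that the cells are cycling more slowly or making less protein. Reduced translation, ribosome production or mTORC1 activity can all limit growth without triggering the usual stress markers. Off-target effects or delivery burden come next, followed by senescence.

Start with daily counts of untreated, non-targeting and knockdown cultures, using two independent reagents. If the non-targeting cells also slow, reduce the lipid, virus or selection drug. If only one targeting reagent slows growth despite similar knockdown, replace it. Rescue with a resistant cDNA is the strongest evidence that the effect is real.

Next, pulse with 10 µM EdU for one to two hours and stain DNA to see where cells accumulate. In parallel, give 1 µM puromycin for 30 minutes and detect incorporation by immunostaining or blotting, with a cycloheximide control. Do this around day two or three, since a fall before growth slows suggests translation is the cause. Low phospho-S6K implicates mTORC1, while large, flat cells warrant p21 and senescence-associated beta-galactosidase staining.

If the slowdown is on target, harvest at 48 to 72 hours, plate two to three times as many knockdown wells, and match confluence at harvest. Lyse in a smaller volume and record protein per cell, because equal loading hides a global deficit. Partial or inducible knockdown is the fallback.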